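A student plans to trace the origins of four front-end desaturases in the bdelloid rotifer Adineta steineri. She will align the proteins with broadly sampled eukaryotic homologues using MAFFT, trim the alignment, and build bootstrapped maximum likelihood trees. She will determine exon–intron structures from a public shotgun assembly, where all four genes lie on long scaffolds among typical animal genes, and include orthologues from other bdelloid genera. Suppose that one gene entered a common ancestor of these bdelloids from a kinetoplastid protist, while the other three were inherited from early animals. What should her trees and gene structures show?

I first wonder whether a protist-like gene could simply be contaminating DNA in a shotgun assembly. For that to explain this one, it would have to be misjoined into a long scaffold of animal genes, and corresponding contaminants would have to appear in other bdelloid genera, related as the rotifers are. That combination is very unlikely, so the flanking genes and orthologues deal with the concern.

Could the tree mislead? A trimmed desaturase alignment holds only a few hundred positions, so deep branches may be poorly supported and long branches may attract one another. Broad sampling reduces that risk, and I'd expect it to blur the exact donor lineage more than the distinction between kinetoplastid and animal origins.

I also shouldn't insist that the transferred gene lack introns. Kinetoplastid genes almost never contain cis-spliced introns, so it probably arrived without any, but genes long resident in bdelloids can gain them. Their positions are more informative than their presence.

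I'd expect the transferred protein and its bdelloid orthologues to form one clade, nested within or sister to kinetoplastid desaturases and apart from the animal sequences. Branching within that clade should roughly follow bdelloid relationships, consistent with a single ancestral acquisition. The other three should group with animal front-end desaturases, alongside their own bdelloid orthologues, and probably retain several introns matching other animals in position and phase. The transferred gene should be intronless or carry newly gained introns, perhaps shared among bdelloids, that do not follow the ancestral animal pattern.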